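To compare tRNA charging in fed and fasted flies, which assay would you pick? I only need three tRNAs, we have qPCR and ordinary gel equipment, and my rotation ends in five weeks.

I'd use periodate oxidation followed by qPCR, which suits three targets and needs no blotting setup. Periodate destroys uncharged 3′ ends, so only previously charged tRNAs can accept an adapter.

Extract snap-frozen flies cold and acidic, using four replicates per condition. Treat half of each sample with 10 mM periodate and half with NaCl for 20 minutes in the dark. Quench with glucose, add a tRNA spike-in, precipitate, deacylate at pH 9, ligate the adapter and reverse transcribe. The normalized oxidized-to-mock ratio estimates charging.

Order oligos now and pilot with a deacylated control, which should read near zero. Place primers to avoid modifications that block reverse transcription.

If a neighbouring lab already runs acid-urea northerns, use those instead, since they show both forms directly with less optimization.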